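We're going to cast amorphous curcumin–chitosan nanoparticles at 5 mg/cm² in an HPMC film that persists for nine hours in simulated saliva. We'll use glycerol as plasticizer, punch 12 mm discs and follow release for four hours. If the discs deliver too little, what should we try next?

Look first at how much poorly soluble material you are confining in a little water. Crowding can make such substances less available, so that adding more achieves less. Some plant extracts, for instance, damage cultured cells at low doses but seem gentle at high ones, possibly because the harmful ingredients drop out of solution.

Your lingering gel is the confined space, and curcumin probably precipitates there before it can leave. Adding nanoparticles could waste another batch.

At your loading, the absolute mass released can be below that from 1 mg/cm², so change the matrix first. Try faster-disintegrating hydroxypropyl starch at the full load, beside a low-load control, and compare milligrams released. Swapping glycerol for propylene glycol won't restore release, and small additions of alginate or polyvinyl alcohol help only at low loading.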